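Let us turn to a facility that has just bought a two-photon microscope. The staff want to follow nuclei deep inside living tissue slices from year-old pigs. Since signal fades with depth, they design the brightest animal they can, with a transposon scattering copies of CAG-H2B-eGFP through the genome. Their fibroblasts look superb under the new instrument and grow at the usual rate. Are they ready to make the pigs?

They should first replace CAG with endogenous expression, by knocking the reporter into one beta-actin allele. Strong CAG-driven H2B-eGFP can leave cells and piglets looking normal, only for severe neurodegeneration to follow at three to five months. Their animals might never reach a year.

So they cut the ACTB 3′ untranslated region with Cas9, sparing the coding sequence, stop codon and polyadenylation signal. They supply a circular, promoterless, marker-free donor carrying an internal ribosome entry site and porcine H2B-eGFP between 1 kb arms. They sort green cells, confirm both junctions and a wild-type allele, and clone from evenly labeled colonies. Then they watch founders and offspring walk, well past five months, before enlarging the herd.

What does this cost? They lose about half the brightness, leaving plenty for an ordinary fluorescence microscope. They should test their imaging depth directly and make up any shortfall through the optics. Remember that too much histone fusion is the probable culprit, although that is unproven, and nobody can tell you how much is safe.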